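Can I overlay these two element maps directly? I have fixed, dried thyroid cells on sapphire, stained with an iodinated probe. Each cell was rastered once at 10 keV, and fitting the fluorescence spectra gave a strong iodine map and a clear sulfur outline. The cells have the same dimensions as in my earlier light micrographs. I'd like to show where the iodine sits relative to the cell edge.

Yes, overlay them as they are. Trouble can arise when the outline comes from a separate scan near 5 keV, which may shrink even a fixed, dried cell before its label is measured. In that case, you record the high-energy label map first. Experience of that shrinkage differs among labs, so checking against micrographs, as you did, is worth keeping up. Your iodine and sulfur came from a single pass, so each pixel records both at the same moment. Threshold the sulfur, draw its contour over the iodine, and read off the positions.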